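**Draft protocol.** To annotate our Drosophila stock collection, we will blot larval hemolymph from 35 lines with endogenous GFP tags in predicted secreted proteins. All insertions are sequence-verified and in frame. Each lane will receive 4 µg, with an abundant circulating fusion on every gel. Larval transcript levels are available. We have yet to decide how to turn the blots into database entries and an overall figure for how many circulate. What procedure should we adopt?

**Comments.** Faulty insertions would be the usual suspicion, but sequencing has dealt with that.

What remains is that non-detection is about to become a recorded property. Unless a method's oversights have been counted, they enter the record as facts about the specimens. Here, scant evidence suggests that half or more of circulating fusions can be missed, probably through misfolding, cleavage or background. Your total would run low, and users would avoid useful stocks. Calibrate the survey as follows:

1. Add at least five known circulating proteins, comparably tagged and spanning the collection's abundance, size and processing.
2. Run them identically, with untagged and intracellular GFP lines.
3. Enter "detected" for reproducible, correctly sized bands absent from the untagged line and above leakage. Otherwise enter "not detected, inconclusive", whatever the transcript level.
4. Calculate sensitivity, s, as the fraction of all known proteins detected. Publish its 95% Wilson interval and the false-negative rate, 1 − s.
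5. Present your total beside 35 × s, the count expected if every protein circulates.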